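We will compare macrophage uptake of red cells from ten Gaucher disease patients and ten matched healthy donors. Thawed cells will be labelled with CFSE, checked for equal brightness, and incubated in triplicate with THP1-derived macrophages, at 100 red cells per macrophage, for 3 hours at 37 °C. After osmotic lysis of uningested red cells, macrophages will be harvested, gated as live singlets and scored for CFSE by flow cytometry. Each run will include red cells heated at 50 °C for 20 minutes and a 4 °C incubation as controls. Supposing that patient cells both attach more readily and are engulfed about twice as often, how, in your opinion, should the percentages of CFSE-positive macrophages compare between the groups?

The main question for this design is whether the readout separates engulfment from attachment. Flow cytometry cannot tell a red cell on a macrophage's surface from one inside it, so stickier patient cells could exaggerate the difference. For that to matter, bound cells would have to survive the wash and lysis with their fluorescence intact. Osmotic lysis ruptures exposed red cells and releases most of their labelled cytoplasmic protein, while ingested cells are protected. Any remaining ghosts should be much dimmer, and the 4 °C incubation, which permits binding but blocks engulfment, shows where to set the gate above them. Attachment should therefore contribute little, except by leading to real uptake.

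The size of the difference depends on how uptake translates into a percentage, since a macrophage counts once whether it contains one red cell or several. If uptake is roughly random, doubling it changes a positive fraction p to 1 − (1 − p)². As rough illustrations, 5% would become 10%, 10% would become 19%, and 30% would become 51%. Although 100 red cells per macrophage is a large excess, unopsonised healthy cells are poor targets, so the donor baseline should leave ample room for an increase. The heated cells will confirm that the macrophages can take up damaged red cells in each run.

Equal CFSE brightness makes an ingested cell equally detectable in both groups, and both groups undergo thawing. Average the triplicates for each person and compare the ten patients with their ten matched donors, allowing for some overlap between individuals.

The patient samples should give a clearly higher percentage of CFSE-positive macrophages, close to twice the healthy value when baseline uptake is low and somewhat less than twice when it is higher, and that increase will reflect greater engulfment.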